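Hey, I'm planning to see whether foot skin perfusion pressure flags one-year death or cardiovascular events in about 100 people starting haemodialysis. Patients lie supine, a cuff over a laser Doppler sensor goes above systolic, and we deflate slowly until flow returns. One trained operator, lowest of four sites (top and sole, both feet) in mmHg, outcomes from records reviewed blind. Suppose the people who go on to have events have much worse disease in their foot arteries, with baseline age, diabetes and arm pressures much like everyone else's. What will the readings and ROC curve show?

I'm picturing the cuff deflating: flow returns when local arterial pressure can overcome it. Badly narrowed arteries lose pressure upstream, so flow should return at a lower reading, and taking the lowest of four sites should pick up the worst territory.

Could I just be seeing systemic blood pressure? It does affect the reading, but the event group would need substantially lower pressures for that to explain the separation, and your arm pressures are similar. Individual variation should only add overlap. I also wonder about calcified arteries, which are common in kidney failure and can inflate ankle pressures. This method compresses small skin vessels, though, so it is much less affected and is unlikely to hide much worse disease.

I expect lower readings in those who go on to have events, plausibly by tens of mmHg as a rough estimate. With low pressure scored as positive, the ROC curve should bow above the diagonal, with an area clearly above 0.5. The exact area and best cutoff will depend on the overlap, since some people with healthy feet will still have events. I would read that discrimination as a real reflection of poorer foot circulation.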